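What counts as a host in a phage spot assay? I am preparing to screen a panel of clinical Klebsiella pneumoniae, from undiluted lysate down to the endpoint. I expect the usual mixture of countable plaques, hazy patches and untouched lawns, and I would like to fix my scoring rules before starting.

**Best answer:** The hazy patches lacking plaques at any dilution deserve attention. Some of those isolates amplify phage in broth, although the majority don't, and appearance won't decide it.

Give each pair 24 hours in shaken LB at 37 °C, starting from 0.1 phage per cell, with no-cell, no-phage and propagation-strain controls. Remove bacteria and compare initial and final titres on the propagation strain. Bulk-stock growth, variant enrichment and prophage release all remain possible explanations for an increase. Score reproducible increases as a distinct host category, and record the others as "no amplification detected under these conditions".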